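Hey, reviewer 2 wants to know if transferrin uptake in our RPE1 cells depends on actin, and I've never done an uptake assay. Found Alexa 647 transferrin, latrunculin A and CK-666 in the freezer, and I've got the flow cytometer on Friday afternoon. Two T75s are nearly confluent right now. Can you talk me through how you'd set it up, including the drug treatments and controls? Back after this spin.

I'd pretreat with the drugs, give a five minute transferrin pulse, strip the surface label and read the internal signal by flow. Split your flasks today, and seed 12-well plates at about 50,000 cells per well on Wednesday or 100,000 on Thursday for 70 to 80% confluence on Friday.

Plan triplicates of DMSO, latrunculin A and CK-666. Add cells without transferrin, plus cells labelled on ice with and without stripping to check that the strip works. For a positive inhibition control, use 0.45 M sucrose during pretreatment and the pulse.

Start about three hours before your slot:

- Starve for 30 minutes at 37°C in serum-free medium with 0.5% BSA and 20 mM HEPES to clear unlabelled transferrin.
- In the same medium, give 100 µM CK-666 for 30 minutes, or 1 µM latrunculin A for the last 15. Keep serum out, since branched actin can survive CK-666 even in 2% serum. Match DMSO and total starvation time throughout.
- Pulse with warm 10 µg/mL transferrin for five minutes, keeping the drugs present because both are reversible. Longer pulses mix uptake with recycling.
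- Move onto ice and rinse with cold PBS. Strip twice for two minutes with cold 0.1 M glycine, 150 mM NaCl at pH 3, then rinse with PBS.
- Trypsinize briefly, quench in cold medium, spin and resuspend in cold PBS with BSA and DAPI.
- Collect 10,000 live single cells. Subtract the median of the stripped ice control from each sample's median and normalize to DMSO.

Latrunculin-treated cells round up and wash off easily, so pipette gently. If they lift, do the assay in suspension for all conditions. Stain parallel coverslips with phalloidin and for cortactin to show that the drugs worked, since transferrin uptake often needs little actin and a negative result will need that evidence. Costain for clathrin, as losing lamellipodia doesn't prove inhibition at coated pits. If cortactin persists there with CK-666, try about 18 hours in 0.1% FBS, then 200 µM for 4 hours in that medium, with equally starved DMSO controls.

If uptake falls, normalize to surface binding on ice after each drug to account for changes in receptor availability. Keep a flask going, as the reviewer will expect three independent runs.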